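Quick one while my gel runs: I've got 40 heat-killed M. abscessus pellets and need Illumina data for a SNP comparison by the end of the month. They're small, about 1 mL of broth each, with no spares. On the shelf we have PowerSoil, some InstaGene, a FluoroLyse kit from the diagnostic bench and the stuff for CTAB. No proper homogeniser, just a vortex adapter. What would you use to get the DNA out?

I'd use PowerSoil. It is designed for a vortex adapter, breaks mycobacteria well enough and gives clean double-stranded DNA. Despite the heat or alkali, FluoroLyse with precipitation and bead clean-up, or InstaGene with a homogeniser, can give good Illumina DNA Prep libraries from TB cultures. They're less certain for small M. abscessus pellets, so I'd sequence a trial from an expendable culture before relying on either.

1. Try two pellets first, or ideally a comparable pellet from any expendable culture.
2. Resuspend each in the kit's bead tube liquid or lysis solution, and rinse the original tube to collect the clumps.
3. With lysis solution added, heat at 65°C for 10 minutes, then vortex horizontally at full speed for 15 minutes. Allow 20 if the adapter holds more than 12 tubes.
4. Follow the kit, carrying over as much supernatant as it allows. Elute in 50 µL of 10 mM Tris, wait five minutes before spinning and pass the eluate through again.
5. Measure by Qubit HS. Illumina DNA Prep takes as little as 1 ng with extra PCR cycles, but I'd aim for 10 ng or more and at least 50× coverage.

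Freeze the bead tubes and debris until the libraries pass, so you can re-extract. If the pilot yields too little, add a lysozyme digestion at 37°C before beating. CTAB with overnight lysozyme and proteinase K is the fallback, with glycogen added because tiny DNA pellets are easily lost.

If you're outsourcing, check the provider's minimum input and book the slot today.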